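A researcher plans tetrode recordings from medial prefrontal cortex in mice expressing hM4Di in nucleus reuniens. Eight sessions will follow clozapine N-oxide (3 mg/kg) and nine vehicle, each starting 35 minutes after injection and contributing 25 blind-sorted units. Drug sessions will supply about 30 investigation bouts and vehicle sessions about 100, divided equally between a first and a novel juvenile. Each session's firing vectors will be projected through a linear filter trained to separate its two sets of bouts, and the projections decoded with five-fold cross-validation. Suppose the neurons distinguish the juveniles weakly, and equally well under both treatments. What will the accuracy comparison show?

I first want to know when the labels get used. The filter is trained on all of a session's bouts, and only afterwards are the projections split into folds. Every test bout has therefore helped choose the axis on which it is classified, and cross-validating the last step cannot undo that leak.

If the inflation were equal in both groups, the comparison might survive, so I need its size. Each session has 25 units, but drug sessions have about 30 bouts and vehicle sessions about 100. For an ordinary least-squares or Fisher filter applied to pure noise, the expected fraction of label variance fitted is about the number of units divided by one less than the number of bouts. That is 25/29, or 0.86, with drug and 25/99, or 0.25, with vehicle. These correspond to apparent class separations of roughly five standard deviations and just over one. Even without information about the juveniles, I would get nearly perfect decoding in drug sessions and around 70% in vehicle sessions.

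A weak real signal would lift the vehicle figure a little without closing that gap. Strong regularisation would shrink the gap but leave it in the same direction. Since the bias recurs in every session, eight against nine sessions could easily make it look statistically convincing.

I therefore expect the comparison to show falsely better decoding after clozapine N-oxide, roughly 95 to 100% against 70 to 80%, as though inhibiting reuniens sharpened social discrimination. I would fit the filter only within each training fold, subsample every session to the same number of bouts per juvenile, and run shuffled labels through the whole pipeline. Matching counts still matters once the leak is fixed, because vehicle sessions would otherwise benefit from more training data. With both corrections, the groups should be similar and only slightly above 50%.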